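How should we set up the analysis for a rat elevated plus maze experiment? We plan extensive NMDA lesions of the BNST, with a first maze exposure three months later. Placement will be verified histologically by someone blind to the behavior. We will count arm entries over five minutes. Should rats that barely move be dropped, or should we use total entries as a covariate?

Misplaced lesions would be most reviewers' worry, and your blind histology deals with those.

Both of your options assume that you know what inactivity means after a largely inhibitory structure has been destroyed. Prolonged loss of inhibition can allow seizures, and these suppress movement even after they end. If that happens in your rats, keeping the trials could exaggerate anxiety, while dropping them could conceal epilepsy. A covariate cannot tell the causes apart.

Male mice can become epileptic within one to two months of losing BNST GABAergic neurons, probably because the posterior basolateral amygdala is released from control. Unfamiliar settings apparently provoke the seizures. That is grounds for checking rats, though it doesn't establish their risk.

Base your rule on synchronized video-EEG from lesioned and sham rats, recorded over several days at home, during transfer and on the maze. Specify beforehand that you will report seizure incidence, and analyze entry rates with and without ictal and postictal periods, using EEG recovery to close each window.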